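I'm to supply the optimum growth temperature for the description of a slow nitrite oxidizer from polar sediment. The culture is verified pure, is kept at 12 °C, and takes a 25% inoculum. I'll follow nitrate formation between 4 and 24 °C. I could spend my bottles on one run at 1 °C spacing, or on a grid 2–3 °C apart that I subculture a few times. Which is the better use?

Another organism contributing nitrate would be the obvious worry, but the culture is pure.

The real difference between these designs is how long the cells live at each temperature before I score them. If an injury builds from one generation to the next, a population can look vigorous while already on its way down. A 25% inoculum buys just two doublings, which could easily end before any decline appears.

Cold-adapted ammonia oxidizers can behave this way, starting fastest at a temperature where they then slow through the second and third passages, probably from mounting heat damage. For my nitrite oxidizer that is only a suspicion. If it holds, though, the fine grid would locate a temporary peak very precisely, and I'd publish a temperature at which other people's cultures would dwindle.

So I'll take the coarser grid, and define the optimum as the fastest temperature with steady rates over at least three passages. I'll start triplicates from one active culture, then carry forward the early leader, its neighbours and the 12 °C control, always at the same dilution and nitrate concentration. Plotting rate against passage should show whether the suspicion applies. Any temperature where rate or final nitrate keeps slipping relative to the control is out, and an ambiguous trend gets another passage. If everything stays level, the first run's answer stands. The coldest bottles may need about a year, so I'll book that much incubator time and start them straight away.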